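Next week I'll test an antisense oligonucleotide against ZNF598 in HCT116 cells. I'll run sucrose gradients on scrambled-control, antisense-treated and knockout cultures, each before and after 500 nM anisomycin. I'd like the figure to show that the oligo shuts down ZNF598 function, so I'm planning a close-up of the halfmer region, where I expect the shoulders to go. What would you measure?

Anisomycin-treated human cells can retain halfmers with no ZNF598 at all, so your close-up could make a working oligo look useless. Loss of function can instead appear as a blunted shift from polysomes into both 60S and 80S.

Show the whole trace. Integrate those three signals, subtract each culture's value before anisomycin, and report halfmers separately. Check in triplicate which changes distinguish scrambled control from knockout, since 80S may respond differently in your line. If the oligo moves those changes toward the knockout's, take that as evidence of reduced function, even with the shoulders intact.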